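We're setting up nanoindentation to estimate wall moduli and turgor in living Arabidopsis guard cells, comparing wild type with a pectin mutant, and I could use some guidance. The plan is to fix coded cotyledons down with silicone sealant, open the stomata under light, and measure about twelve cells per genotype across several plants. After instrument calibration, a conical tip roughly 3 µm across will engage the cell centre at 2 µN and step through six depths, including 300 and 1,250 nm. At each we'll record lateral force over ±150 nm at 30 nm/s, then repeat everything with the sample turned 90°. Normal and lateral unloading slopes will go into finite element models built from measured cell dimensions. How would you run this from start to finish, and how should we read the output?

Lateral force reports stiffness only while the tip grips the surface, so sliding needs sizing up. As a rough illustration, a lateral stiffness of 10 N/m requires 1.5 µN at 150 nm. With a friction coefficient of 0.3–0.5, that takes a normal load of 3–5 µN. Deep indents in a turgid cell should exceed this, and the tip also sits in a dimple. The shallowest sweeps might slip near their ends, but contact sticks again when motion reverses. The initial unloading slope therefore still measures stiffness, and gross sliding would be visible as a force plateau that can be left out of the fit.

In practice, mount the cotyledons on a thin layer of sealant, keep them hydrated and open the stomata under light. Calibrate both force axes, then image each chosen cell for dimensions, aperture and orientation. Engage at 2 µN and step through the six depths, letting relaxation settle before each lateral cycle of about 20 seconds and recording a short normal unload. Rotate the sample, relocate the same cell and repeat. Unchanged aperture and normal stiffness confirm that it has kept its turgor. Build each model with the actual tip shape, the indentation caused by engagement and a wall thickness appropriate to the genotype, then fit the normal and both lateral slopes together.

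The plan should work as designed. Shallow normal stiffness, around 300 nm, is weighted towards the wall, while stiffness at 1,250 nm carries more information about turgor. Lateral slopes along and across the cell help separate longitudinal from circumferential moduli once the model has accounted for shape. A mutant difference mainly in shallow or directional stiffness points to altered wall mechanics, whereas one mainly at depth points to altered pressure. Both moduli and turgor should be reported as model-based estimates for open stomata.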